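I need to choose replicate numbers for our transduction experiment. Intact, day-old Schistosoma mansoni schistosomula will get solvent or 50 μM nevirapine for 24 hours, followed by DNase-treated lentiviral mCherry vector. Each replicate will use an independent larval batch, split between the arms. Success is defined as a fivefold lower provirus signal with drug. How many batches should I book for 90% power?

Pseudoreplication is what a statistician would ask about first, but independent batches take care of that.

Before calculating anything, I should ask where the fivefold comes from. It presumes that a compound added outside an organism will block an enzyme inside it. When that link fails, successful and unsuccessful experiments both give no difference, and replication only measures the lack of difference more precisely.

For intact schistosomula at this dose, my default should be a treated-to-untreated ratio near one, or even above, despite integration. That holds even though nevirapine needs no metabolic activation. Perhaps the larvae exclude or export it, but this is untested. The finding comes from a single laboratory and leaves room for modest inhibition, though it gives me no grounds to plan on a fivefold fall. I could book months of larvae and then confidently declare a working vector a failure.

So the success criterion has to change first. I'll split each batch between active vector and an equal dose inactivated at 65°C for two hours, sampling early and late cDNA at 24–48 hours. The inactivated arm should sit near background, with much less provirus signal. I'll book three batches as a pilot, and use the variation in that contrast to size the full experiment.

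I'll also reserve DNA and money for sequencing vector–genome junctions. Only about 3–15% are likely to show the vector's terminal CA directly against host DNA, so I need enough depth to find that minority after removing duplicates and merging sites within 250 bases. Success will mean a signal that heating abolishes, together with authentic junctions.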